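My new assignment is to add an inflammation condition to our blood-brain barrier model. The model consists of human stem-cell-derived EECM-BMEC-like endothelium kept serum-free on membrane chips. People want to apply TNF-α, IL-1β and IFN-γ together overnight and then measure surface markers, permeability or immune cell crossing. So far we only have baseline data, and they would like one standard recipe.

The concentration matters most. Borrowing the usual nanograms per milliliter could turn every assay into a measure of missing cells. For this endothelium, my working guide per cytokine is 10 pg/ml for activation, 25 for widespread barrier failure, and 50 upward for cell loss. It has a narrow basis, one line on one device, so I need to check it here.

I'll try 0, 1, 10, 25, 50 and 100 pg/ml apically for 16 to 20 hours. Before anybody assays or fixes anything, I'll survey each full membrane by phase contrast and note whether any gaps exceed a cell's width. Other readouts are interpretable only once I know the coverage.

An hour of lucifer yellow will then reveal leaks I can't see. A membrane-corrected permeability up to 0.6 × 10⁻³ cm/min counts as tight, and above 1.5 × 10⁻³ as disrupted. I'll list wrecked chips too. The standard recipe will be a dose that lifts ICAM-1 above same-day controls while preserving nuclear counts, with a separate dose for breakdown work.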